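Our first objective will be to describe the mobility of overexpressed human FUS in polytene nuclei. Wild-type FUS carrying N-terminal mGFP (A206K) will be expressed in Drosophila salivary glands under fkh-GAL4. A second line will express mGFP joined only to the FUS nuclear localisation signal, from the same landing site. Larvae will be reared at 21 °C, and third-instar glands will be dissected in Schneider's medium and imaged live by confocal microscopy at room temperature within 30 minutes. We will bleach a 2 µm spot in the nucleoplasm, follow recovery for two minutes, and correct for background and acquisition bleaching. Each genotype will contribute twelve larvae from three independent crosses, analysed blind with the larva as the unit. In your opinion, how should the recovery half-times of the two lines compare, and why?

mGFP-FUS should recover more slowly than the mGFP-NLS control and so have a clearly longer half-time. As rough estimates, I would expect a small fraction of a second for the control and about one to several seconds for FUS, perhaps with a slower tail.

The control is a small protein of about 30 kDa with few nuclear binding partners, so it refills a 2 µm spot by nearly free diffusion. Much of that recovery may occur before the first post-bleach frame, in which case its half-time should be reported as an upper limit.

The fusion is about 80 kDa, but size explains only a modest delay. Diffusion time scales roughly with the cube root of mass, giving a factor of about 1.4, or somewhat more for a disordered protein. The larger effect comes from binding. FUS associates with nascent RNA, the transcription machinery and other FUS molecules, and polytene nuclei offer abundant active sites that can briefly hold it. Spots overlapping these sites or FUS granules should recover more slowly still, and possibly incompletely.

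Could the tag itself create granules and slow FUS down? It would have to add appreciable self-association, and A206K essentially removes GFP's weak tendency to dimerise. The control also carries the same tag into the same compartment, so clustering driven by mGFP alone would show there. The tag may shift the exact half-time a little, but it is very unlikely to create or erase a difference rooted in FUS's own strong interactions.

The shared landing site, matched rearing and blind analysis of twelve larvae per genotype make this a sound comparison. A longer half-time can reasonably be read as FUS being restrained by its interactions in the nucleus.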